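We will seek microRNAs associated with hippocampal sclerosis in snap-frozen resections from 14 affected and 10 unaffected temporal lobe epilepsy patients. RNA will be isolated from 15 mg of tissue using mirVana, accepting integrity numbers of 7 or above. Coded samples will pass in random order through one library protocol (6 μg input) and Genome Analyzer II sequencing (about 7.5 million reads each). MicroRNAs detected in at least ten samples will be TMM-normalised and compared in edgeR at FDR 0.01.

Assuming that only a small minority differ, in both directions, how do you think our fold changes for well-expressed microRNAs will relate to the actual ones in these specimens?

The first consideration is whether material or reads run short. At a rough yield of 0.5 to 1 μg of RNA per milligram, 15 mg of brain gives 7 to 15 μg. That covers the 6 μg input, although a poor extraction could need repeating. If roughly half of the 7.5 million reads are microRNAs, a species at 100 to 1,000 per million receives about 400 to 4,000 reads. Counting noise is then around 2 to 5% per sample, small beside a twofold change or likely variation between patients.

Adapter ligation is a larger distortion, since capture can differ tenfold or more between sequences. However, each microRNA is compared with itself under one protocol, so its capture efficiency largely divides out. To create a false twofold change, that efficiency would have to differ about twofold between groups. Equal inputs, adapters normally in excess, an integrity threshold and random processing order leave little reason to expect this.

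Finally, reads are a shared budget. If one abundant microRNA holding 20% of the pool doubled, all unchanged species would lose about 17% of their share. TMM corrects this by trimming extreme ratios and scaling to the remainder. Its usual trimming removes 30% from each end of the log-ratio distribution, comfortably more than the small minority assumed to change in both directions.

The measured fold changes for well-expressed microRNAs should therefore track the actual ones closely in direction and approximate size, with some scatter and no substantial systematic compression or inflation. Modest real changes may miss FDR 0.01, and those that barely pass may be somewhat overestimated. The ratios describe abundance in the bulk tissue RNA, so differences arising from neuronal loss or gliosis count as real differences between these specimens, without necessarily implying regulation within a cell type.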